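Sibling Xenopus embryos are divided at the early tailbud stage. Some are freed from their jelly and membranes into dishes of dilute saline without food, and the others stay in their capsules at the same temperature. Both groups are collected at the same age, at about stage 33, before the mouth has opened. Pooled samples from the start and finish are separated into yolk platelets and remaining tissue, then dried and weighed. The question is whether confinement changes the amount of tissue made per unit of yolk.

Start with the sources of dry mass. If an embryo uses a mass Y of yolk and converts it with efficiency e, it gains eY of tissue. Let I be any further mass acquired by swallowing, whether digested or still in the gut. The measured gain is then G = eY + I, which gives G/Y = e + I/Y.

The last term matters when larvae with working mouths and guts are placed in water. They may take in microbes or debris even though nobody feeds them, while enclosed siblings cannot. In that case, both groups need their guts inspected before the ratio can be read as yolk efficiency.

Here, collection ends before the mouth opens. Neither group can swallow at any point, so I = 0 and e = G/Y. The ordinary calculation holds without screening for food.

For each clutch and treatment, subtract initial from final dry tissue mass per embryo, and divide by the corresponding fall in dry yolk mass. Compare freed and enclosed embryos within clutches, using the whole interval.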